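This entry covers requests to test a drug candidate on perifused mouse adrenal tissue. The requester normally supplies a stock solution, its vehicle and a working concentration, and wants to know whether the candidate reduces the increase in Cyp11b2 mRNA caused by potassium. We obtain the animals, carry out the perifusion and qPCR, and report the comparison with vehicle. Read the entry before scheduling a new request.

1. **Order female mice.** Specify C57BL/6, aged eight weeks, starting at about six per treatment. Our stimulus produces roughly twofold induction in female tissue but none detectable in male tissue. Buying males to avoid cycle variation can therefore remove the very response under test, even though dietary potassium raises aldosterone in both sexes.

2. **Change to potassium-deficient feed (below 0.02%) overnight.** This probably reduces resting expression. We retain it because the assay works with it, although the need for it is unproven.

3. **Defat and quarter both adrenals.** Assign all of one gland to stimulation and hold the other at 3 mM K+, so that every mouse provides its own baseline.

4. **Equilibrate for 30 minutes at 3 mM K+.** Use carbogen-gassed medium at 37°C and 0.15 mL/min to keep the tissue oxygenated while it settles.

5. **Apply candidate or vehicle for 60 minutes.** This lets the drug enter the tissue. Treat a further group with 10 nM tacrolimus, which should prevent induction and show that inhibition is detectable.

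6. **Raise K+ to 5 mM for 90 minutes in the stimulated chambers.** Maintain all treatments so that they do not wash out.

7. **Report 2^(−ΔΔCt) for each mouse.** ΔΔCt is the reference-corrected Ct of the stimulated gland less that of the opposite gland. Use ΔΔCt values to compare candidate with vehicle.

8. **Precede each new series with a vehicle-only run.** Inhibition is interpretable only if induction is present, normally about one cycle. For 80% power, allow about 16s²/d² mice per group, where s is that run's ΔΔCt standard deviation and d is the target difference in cycles. If the run is flat, inspect sex and feed records before intensifying the stimulus.

9. **Treat requests for males as assay development.** The evidence against them is limited, so other strains or stronger or longer stimulation may succeed. Include female positive controls and analyze each sex separately, because averaging could halve the signal.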